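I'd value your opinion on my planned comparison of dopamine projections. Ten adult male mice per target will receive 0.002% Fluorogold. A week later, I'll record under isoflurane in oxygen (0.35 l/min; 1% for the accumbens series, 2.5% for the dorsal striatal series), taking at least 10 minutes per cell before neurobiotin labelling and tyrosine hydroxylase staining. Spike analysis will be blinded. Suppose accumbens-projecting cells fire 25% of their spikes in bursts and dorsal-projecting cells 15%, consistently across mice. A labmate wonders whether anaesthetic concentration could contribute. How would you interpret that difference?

I can imagine a real projection difference here, since dopamine populations differ in their inputs and intrinsic properties. But every accumbens cell is recorded at 1% isoflurane and every dorsal cell at 2.5%, so I need to ask whether that gap could produce ten percentage points of bursting.

Taking mouse MAC as roughly 1.3 to 1.4%, I get about 0.7 versus 1.8 MAC. That compares light anaesthesia with a depth at which I would expect marked cortical suppression, lower blood pressure and depressed breathing. Dopamine bursts depend heavily on synaptic drive, including NMDA receptor input, which isoflurane dampens. A fall from 25% to 15% seems well within its reach, and in a plausible direction.

Does consistency across mice reassure me? It doesn't, because a dose effect would be consistent too. Blinding, long recordings and confirmed cell identity also leave it untouched.

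I think your labmate is right, and I could not attribute this difference to projection target, since anaesthetic depth could explain some or all of it. I would record both groups, interleaved, at the same lowest adequate concentration, monitoring breathing, temperature and ideally EEG. Holding some cells through both concentrations, with time to equilibrate, would measure the anaesthetic contribution directly.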